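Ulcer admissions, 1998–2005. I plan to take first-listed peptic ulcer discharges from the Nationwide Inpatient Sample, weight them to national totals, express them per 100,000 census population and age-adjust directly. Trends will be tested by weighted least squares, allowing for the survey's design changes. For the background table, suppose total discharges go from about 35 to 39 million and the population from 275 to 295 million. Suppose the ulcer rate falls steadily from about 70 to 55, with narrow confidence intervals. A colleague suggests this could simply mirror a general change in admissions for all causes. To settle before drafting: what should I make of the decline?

Let's start with what we are counting: hospital stays with ulcer coded first. That responds to how often ulcers occur, how readily hospitals admit, and how diagnoses are coded.

If nothing ulcer-specific had happened, we would expect ulcers to track all admissions and keep their share. All-cause discharges go from about 127 to 132 per 1,000 people, up 4%, which would take our 70 to about 73. We see 55, down 21%. Treating those rates as roughly crude, ulcers fall from 0.55% to 0.42% of discharges. Our colleague's explanation needs a general fall of about a fifth, and ageing over seven years is far too slight to turn the observed rise into that.

Could relabelling give the same signal? Ulcers might slip to secondary position or be coded as unspecified gastrointestinal bleeding, but we would need roughly 40,000 to 50,000 stays a year reassigned by 2005. ICD-9-CM applied throughout, and bleeding or perforation usually determines the principal diagnosis, so a drift that large is unlikely.

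We can therefore report a real decline of about 21% in the ulcer hospitalization rate, against stable or slightly rising overall admissions. We should describe it as hospitalization, since these data cannot separate fewer ulcers from better outpatient treatment.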